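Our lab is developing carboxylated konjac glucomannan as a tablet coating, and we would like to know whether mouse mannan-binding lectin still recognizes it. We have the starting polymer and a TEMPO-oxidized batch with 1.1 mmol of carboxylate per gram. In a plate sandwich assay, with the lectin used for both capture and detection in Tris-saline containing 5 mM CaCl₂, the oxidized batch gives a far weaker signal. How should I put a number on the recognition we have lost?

The gap between a neutral polysaccharide and its carboxylated form can depend on the calcium in the assay. With human mannan-binding lectin and mannan, 5 mM understates the oxidized form's relative binding, while 30 mM and above can recover part of the loss. That is not established for your pair, and some lectins barely respond to oxidation, so test it directly.

Having calcium in excess is no protection. At 100 ng/mL, your carboxylate is only 0.11 µM and cannot deplete the buffer, but local calcium association, charge screening or conformational change could still matter.

1. Prepare 20 mM Tris, 150 mM NaCl and 0.1% Tween-20, pH 7.4, with 5, 30 and 100 mM CaCl₂. Hold each level through capture, washing and detection.
2. Titrate both polymers in every buffer, twofold from 100 ng/mL, adjusting the range until both curves have unsaturated points.
3. Include blanks at each level, and confirm that EDTA in excess of calcium abolishes binding.
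4. Calculate R, the oxidized concentration divided by the native concentration giving the same unsaturated, blank-corrected signal. If R falls while the native curve stays put, part of the deficit depends on the buffer.
5. Take your main number at the lowest calcium level where R plateaus, adding levels if needed. Only this remaining gap is a loss that calcium cannot reverse. Report the whole series.
6. Compare 30 mM calcium with 5 mM calcium plus 75 mM extra NaCl, which matches ionic strength. Equal recovery suggests general charge screening.

Before blaming any remaining gap on shorter chains, check molar mass by size-exclusion chromatography with light scattering. Remember that R reflects capture and detection together, so it is not an affinity per residue. High calcium is a diagnostic condition, so also measure near 1.2 mM free calcium if you want to know what happens in a mouse.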